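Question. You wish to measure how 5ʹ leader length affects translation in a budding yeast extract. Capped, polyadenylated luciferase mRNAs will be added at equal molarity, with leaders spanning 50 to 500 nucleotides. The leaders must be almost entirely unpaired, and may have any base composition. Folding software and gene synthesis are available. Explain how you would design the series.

Model answer. One property is tightly constrained while composition is left free. Software will exploit that freedom, and the resulting bias makes some short motifs frequent. Because their count grows with the amount of sequence, lengthening the molecule changes two things at once.

For unpaired RNA, the enriched motifs can be C-rich ones reported to repress initiation in yeast. In cells, they probably exaggerate the apparent cost of length. An extract may behave similarly, in which case simply truncating a minimally folded leader would overstate the burden of scanning. This needs testing, and the roughly twofold decline that serves as a benchmark in cells cannot be assumed.

I would therefore exclude the C-rich motifs from the beginning, so that they could not accumulate and imitate a length effect. Upstream start codons would also be barred, with both rules covering ends and junctions. All leaders would share their first 45 nucleotides, to keep recruitment comparable, and their start codon context. I would evolve the longest for low pairing within the whole mRNA, make internal deletions, and recheck each.

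Finally, I would make an equally unpaired 500-nucleotide control with the motifs restored. Lower output than from its motif-free counterpart, with similar RNA survival, would indicate that they repress in this extract too. The length effect would be read from the motif-free series alone.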